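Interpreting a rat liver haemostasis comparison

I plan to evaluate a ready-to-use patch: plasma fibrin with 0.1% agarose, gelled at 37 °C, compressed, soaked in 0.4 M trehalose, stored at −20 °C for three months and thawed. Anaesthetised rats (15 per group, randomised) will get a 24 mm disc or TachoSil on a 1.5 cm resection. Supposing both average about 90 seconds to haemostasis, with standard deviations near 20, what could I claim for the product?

Freezing could alter this material, because ice growth can coarsen a fibrin mesh and −20 °C does not fully immobilise a concentrated trehalose phase. Trehalose and compression should limit the damage, but the decisive point is that the stored, thawed patch is the intended product. Any deterioration is already included in its 90 seconds. A fresh comparison would be needed only to claim that storage changes nothing.

The next question is whether a test suited to conventional haemostats treats a wet gel fairly. TachoSil is a dry collagen sponge whose fibrinogen and thrombin react on the wound. The new patch is already polymerised and probably relies more on contact, sealing and the animal's own clotting. Timing visible bleeding does not require a shared mechanism, only that continued bleeding can be seen. Blood could collect beneath a gel, but a 24 mm disc overlaps a 15 mm wound by only about 4.5 mm, so continuing flow should soon lift it or appear at the rim. With the same application pressure and endpoint, the comparison is reasonable.

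Finally, an easy wound could make any covering look effective. An untreated liver resection of this size would generally be expected to bleed for several minutes, so spontaneous arrest is an unlikely explanation for 90 seconds, although this design does not measure the benefit over gauze alone.

With 15 rats per group and standard deviations of 20 seconds, the standard error of the difference is about 7.3 seconds, giving a 95% confidence interval of roughly ±15 seconds. The supportable claim is that, after three months at −20 °C, the patch stops bleeding in a time comparable to TachoSil in this rat liver model. Formal non-inferiority would hold against a justified, prespecified margin above about 15 seconds. The claim would not extend to longer storage, arterial or coagulopathic bleeding, late rebleeding or clinical performance.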